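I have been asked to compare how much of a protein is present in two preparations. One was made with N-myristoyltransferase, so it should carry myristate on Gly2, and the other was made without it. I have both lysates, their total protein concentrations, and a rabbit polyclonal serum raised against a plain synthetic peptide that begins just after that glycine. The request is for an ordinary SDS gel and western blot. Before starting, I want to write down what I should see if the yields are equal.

My first instinct is to predict matching bands, but I should be ready for the myristoylated one to be much weaker or missing. The rabbit never saw this peptide with a fatty acid beside it. Even a polyclonal response can settle on one epitope, and myristate might cover that site from just outside the immunogen. Boiling in SDS leaves the lipid attached. That explanation is untested, and the evidence for the effect is limited to one antiserum, so mine needs checking.

I will prepare modified and unmodified standards, confirm the extra 210 Da by intact mass, and blot a dilution series of each. I will probe with both my serum and an antibody against a distant epitope. Within the linear range, I will divide serum signal by reference signal, then divide the modified standard's ratio by the unmodified standard's.

A value near one lets me compare yields with the serum. A value near zero means it reports only unmodified protein, and the yields must come from the reference antibody.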